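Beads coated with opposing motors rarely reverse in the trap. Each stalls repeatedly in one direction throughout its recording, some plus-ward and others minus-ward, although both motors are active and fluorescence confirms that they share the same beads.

My best bet is that the motors share a bead but rarely reach the microtubule together, since only a small patch of surface is within range. Engaged motors and the nearby coverslip probably restrict rotation, so repeated stalls sample the same patch.

Lift a bead clear, switch the trap off briefly so it tumbles, then retrap it and return it to the same microtubule, about ten times. Count placements rather than stalls as independent trials. Direction changes between placements point to geometry. For more reversals, try larger beads, raise the motor density or, better, pair the motors on a DNA scaffold.

If direction stays fixed, unequal loading may let one team always win. Titrate the ratio about threefold and tenfold each way, premixing the motors before adding beads. Use polarity-marked microtubules and compare with beads carrying each motor alone. Even coupled motors may seldom reverse, so look for slower runs as evidence of competition.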